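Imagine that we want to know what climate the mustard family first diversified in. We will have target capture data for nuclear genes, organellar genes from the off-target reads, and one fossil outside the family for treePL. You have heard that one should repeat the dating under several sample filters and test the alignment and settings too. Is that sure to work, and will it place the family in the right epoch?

Can it expose uncertainty that a bootstrap misses? Yes. Can an age move while the backbone holds? Yes again. We know of a plant family where this kind of dating gives crowns about 15–20 million years apart for a single genome from the same reads. That is enough to change the epoch. What the procedure cannot do is tell you which age is true.

Here are the steps. First, date the three genomes separately, because their backbones can conflict and mitochondrial ages can be far older.

Second, wherever genes are missing, require about 15%, 50% and 80% of them per sample. With 32 genes, use 5, 15 and 25. Record each age and interval. Do all three, because in that family the first tightening hardly affects the mitochondrial crown, while the second makes it about 30% younger. The filter causes that change, although it alters missing data and taxon membership together. The strictest setting can cost you over half your species, with no demonstrated gain in accuracy. For nuclear and plastid genes, you are finding out whether filtering matters at all.

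Third, take a modest gene set, including the taxa that define the crown and calibrated nodes, and align it with and without a codon-aware method. Alignment is only a suspect in the large nuclear and plastid differences between pipelines, so isolate it. Estimate branch lengths on one fixed topology and date both versions identically. If the ages differ by more than the interval you intend to publish, inspect the alignments and try re-dating the full data under both. If they agree, keep one.

Fourth, regardless of that outcome, re-date one tree across plausible smoothing values and calibration bounds.

Finally, report the spread for each choice that matters, or say that the age withstands the choices tested. For our mustards, we will name one epoch if the whole spread fits inside it, and otherwise discuss the climate of each epoch it reaches.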